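One photoinitiator powder used to cure flowing droplets into microgels is 95% surfactant. A generous loading, meant to guarantee curing, gives small, uneven particles, probably because the surfactant turns steady dripping into a jet.

In zebrafish embryos, one pulse of the factor Etv2 switches on a blood vessel marker in muscle. Four pulses leave essentially no marked muscle cells, possibly because prolonged exposure kills them. Both processes deliver less when pushed past a moderate setting.

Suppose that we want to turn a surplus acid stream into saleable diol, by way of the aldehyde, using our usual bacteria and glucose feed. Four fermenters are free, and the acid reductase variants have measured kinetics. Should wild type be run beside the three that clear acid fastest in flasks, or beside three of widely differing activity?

Taking only the fastest repeats the untested bet that more drive means more product. Enzyme activity replaces powder loading or pulse number, and the probable penalty is aldehyde forming faster than cells remove it. Low flask flux may conceal this, flattering fast enzymes. Choose the spread, since limited evidence shows that a much slower variant can win in the fermenter.

1. Keep variants with normal growth and flask titers near wild type, whatever acid remains.
2. Rank them by kcat/Km and by calculated rates at plausible substrate concentrations.
3. Run wild type, the top flask producer, the slowest survivor and one bridging the largest gap.
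4. Track diol, acid and biomass, and replicate the winner.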